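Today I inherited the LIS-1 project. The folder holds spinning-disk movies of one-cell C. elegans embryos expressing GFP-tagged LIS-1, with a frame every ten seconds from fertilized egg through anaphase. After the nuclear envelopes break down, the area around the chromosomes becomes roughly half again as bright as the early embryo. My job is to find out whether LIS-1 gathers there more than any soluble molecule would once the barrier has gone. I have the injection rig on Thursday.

With a signal this small, the reference will decide my answer. My instinct is to order size-matched dextran, but dextran itself builds up in the spindle region after breakdown. If protein and tracer both rose 1.5-fold, I would calculate one and wrongly report no enrichment. Another size is unlikely to rescue it, since different sizes build up at nearly the same time. Polyethylene glycol (PEG) does not build up, so I will begin there.

1. I will order nonreactive rhodamine-PEG that intact pronuclei should exclude. PEG is bulky for its mass, so 20–40 kDa is a first guess for a 70 kDa protein, and my fusion may call for something larger.
2. I will inject gonads and leave the worms for at least three hours.
3. I will image the tracer alone first. Its spindle-to-cytoplasm ratio should begin low and level off near one. If it clearly overshoots, I will replace the dye or polymer.
4. I will check that level against free GFP in separate embryos. GFP gets into intact nuclei, so it cannot check timing.
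5. In the two-color movies, I will mask centrosomes, measure mean spindle intensity S(t), and align embryos on tracer entry.
6. For each color, I will compute N(t) = S(t)/B, where B is mean embryo intensity before pronuclear growth. If I miss those frames, I will use concurrent cytoplasm for both colors.
7. I will plot both curves and, once PEG levels off, compute E(t) = N_LIS-1(t)/N_PEG(t). I will report N and E together and revisit the tracer if they differ much.

An E above one will mean enrichment beyond passive entry, though it will not establish specific binding. The evidence for the difference between the polymers is thin, and its cause is unknown. The size estimate and the division are reasoned choices without formal validation, so I must not skip the tracer-only embryos.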